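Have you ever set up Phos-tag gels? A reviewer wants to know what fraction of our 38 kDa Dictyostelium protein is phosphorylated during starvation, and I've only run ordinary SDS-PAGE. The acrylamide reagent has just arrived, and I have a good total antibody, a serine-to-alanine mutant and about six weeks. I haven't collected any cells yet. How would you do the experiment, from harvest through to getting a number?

I haven't run gels myself, but I'd spend two weeks optimising on wild type, mutant and lambda phosphatase-treated lysate (prepared without SDS or inhibitors), then run three independent starvation time courses.

Harvest straight into cold 10% TCA, wash with acetone and dissolve in EDTA-free sample buffer. Start with 10% acrylamide, 50 µM Phos-tag and 100 µM manganese chloride, avoiding prestained ladders, which distort lanes. Before wet transfer, soak three times for ten minutes in transfer buffer with 10 mM EDTA, then once without. If separation is poor, try 25 and 100 µM Phos-tag, or zinc Bis-Tris gels.

Probe with your total antibody and divide shifted signal by shifted plus unshifted, using unsaturated exposures. Phosphatase should collapse all phosphorylated bands, while the mutant identifies those depending on your serine.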